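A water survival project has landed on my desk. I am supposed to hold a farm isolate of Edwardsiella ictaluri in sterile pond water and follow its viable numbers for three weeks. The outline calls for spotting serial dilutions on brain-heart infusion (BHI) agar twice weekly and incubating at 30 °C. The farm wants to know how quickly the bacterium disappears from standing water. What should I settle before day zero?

Each point on my curve will come from cells landing on agar and multiplying into colonies that I can tell apart. The plate therefore shapes the result along with the water.

That matters because E. ictaluri strain CIP 81.96 makes patches on plain BHI agar, whereas adding bovine liver catalase makes its colonies countable. Whether this carries over to a farm isolate starved in water is an open question. If it does, I could lose time points that I can't resample.

I'll divide one batch of agar, cool it to 45–50 °C, and give half of it fresh, filter-sterilized catalase at 100 U/mL. After drying the plates equally, I'll spot one dilution series on both kinds and read them after one night and at 48 hours. Fresh cells can't stand in for starved ones, so later samples get paired plates too.

Wherever the two give matching numbers of discrete colonies, plain agar is adequate. If catalase gives clearer or more numerous colonies, I'll build the whole curve from the catalase plates.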